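Cutting 47 residues from the regulatory protein E1A can stop it repressing a promoter, yet the segment needed for repression lies outside the cut. The deletion possibly distorts its neighbour, making a dispensable region look essential.

Even one substitution can mislead. An influenza polymerase mutant unable to bind RNA caps moves unusually fast in nuclei, probably partly because it also loses a host partner. A cleaner mutant moves normally. Each misleading alteration breaks more than its designer intended.

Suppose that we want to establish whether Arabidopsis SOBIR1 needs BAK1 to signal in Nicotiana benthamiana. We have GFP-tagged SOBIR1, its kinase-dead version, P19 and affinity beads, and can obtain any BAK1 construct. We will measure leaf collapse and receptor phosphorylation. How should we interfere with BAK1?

Whatever we choose must spare the rest of the system, or extra damage will be counted as evidence. Silencing, the obvious choice, resembles the large deletion, except that the injured neighbour is another protein. It lowers SOBIR1 abundance, even though inactivating SOBIR1's kinase raises it, and so can exaggerate BAK1's signalling role.

Use dominant-negative variants, and since point mutants also need checking, use two. In unsilenced leaves, co-express SOBIR1 with a neutral control, wild-type BAK1, D416N or C408Y, leaving BAK1 untagged. Start at OD600 0.5 per construct and 1 for P19, adjusting until receptor levels match. Immunoprecipitate before collapse, and divide the receptor's Pro-Q Diamond phosphate signal by its Sypro Ruby protein signal, with kinase-dead SOBIR1 showing the background.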